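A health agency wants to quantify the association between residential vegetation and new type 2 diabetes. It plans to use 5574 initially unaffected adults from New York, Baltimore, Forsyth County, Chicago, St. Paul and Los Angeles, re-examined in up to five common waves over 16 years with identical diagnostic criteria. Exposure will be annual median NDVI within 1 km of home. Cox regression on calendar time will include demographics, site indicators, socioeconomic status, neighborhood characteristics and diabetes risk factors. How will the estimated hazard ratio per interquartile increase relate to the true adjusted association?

My first question is whether site indicators can cope with six such different places. They allow each site its own level of diabetes hazard, but assume that those hazards rise and fall in proportion over time. Since greenness also differs by site, a departure could leak into the vegetation coefficient. To matter, though, the time courses would have to diverge sharply, along with substantial changes in the exposure mix of those still at risk. The indicators already absorb average site differences, everyone is followed over the same period, and most participants will remain free of diabetes. I would expect little distortion, and stratifying the baseline hazard by site should give almost the same answer.

Next I wonder about diagnosis at examinations, since diabetes really begins somewhere between visits. That would mislead if people in greener areas were tested on a substantially different schedule or by different criteria. Here the waves and criteria are shared, so the delay should be similar across exposure levels. With only a modest fraction developing diabetes in each interval, grouping the onset times costs a little precision and introduces little bias, provided ties are handled sensibly, for example by Efron's method.

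I also notice that risk factors such as body mass and physical activity could lie on the path from vegetation to diabetes. Adjusting for them could remove part of a total causal effect. However, the target here is the association conditional on those covariates, so their inclusion matches the question.

I therefore expect the estimated hazard ratio to be close to the true adjusted association, within sampling error and without material systematic bias in either direction. It will describe the difference in hazard per interquartile increase in NDVI among otherwise similar adults at the same site, and the analysis can proceed as planned.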